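A hasty reader would call a rat's chin numb if it ignored every filament in a paw-testing set. But that set may end at 15 g, and a feeding rat often needs more before it pulls its chin away. Stiffer filaments bring out the flinch. What I take from this is that a range borrowed from one target can end before another starts responding.

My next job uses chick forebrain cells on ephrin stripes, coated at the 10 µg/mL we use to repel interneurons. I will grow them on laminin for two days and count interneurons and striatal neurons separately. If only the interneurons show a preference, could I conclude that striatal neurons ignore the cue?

My coating is the paw set, and the striatal neurons are the chin. If they need a stronger stimulus, I would write off a real response. That is only a suspicion in chick, but mouse striatal neurons do stay evenly spread on EphB1-Fc at 10 µg/mL, which repels interneurons, and accumulate at 50.

So a repelling dose cannot rule out a stop response. Unlike a filament, a coating can't be stepped up mid-test, so I will prepare 10 and 50 µg/mL coverslips together, each with Fc controls matched in molarity and clustering antibody. If dose is the limit, striatal cells should gather at 50 while the controls stay even.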